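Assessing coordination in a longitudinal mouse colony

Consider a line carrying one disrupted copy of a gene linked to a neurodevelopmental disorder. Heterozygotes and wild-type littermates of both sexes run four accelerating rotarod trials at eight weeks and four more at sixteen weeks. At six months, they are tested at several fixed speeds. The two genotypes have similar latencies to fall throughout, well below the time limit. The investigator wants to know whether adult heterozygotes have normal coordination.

Check the result in naive littermates or on an unfamiliar motor task before calling coordination normal. These mice have had eight practice trials, and latency measures acquired skill together with coordination. A handful of trials may let an impaired animal match controls at every speed. A shared schedule offers no protection, since one genotype can gain more from it. Neither large groups nor scores below the time limit exclude this.

1. Tabulate every animal's earlier motor tests, with ages and numbers of trials. Accelerating runs count as training for fixed speeds, including runs completed months ago.
2. Wherever possible, make the decisive test the animals' first motor test. For a question about six-month-olds, set aside littermates that stay off the rod until then.
3. If every animal is experienced, introduce a difficult new challenge, such as rapid reversals of the rod. Two trials may be enough. Rerun the fixed speeds at about the same age, so that a decline with age is not mistaken for an exposed deficit.
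4. Inspect each trial and each sex before averaging, as an impairment may appear briefly or in one sex.
5. Set the outcomes side by side. Impairment found only in naive mice or on the new challenge suggests that practice allowed compensation. Normal performance there as well supports preserved coordination.

If no check is possible, write: "After eight accelerating rotarod trials, heterozygotes did not differ detectably from controls at fixed speeds; a deficit offset by training remains possible."

The evidence for this masking is limited, and its duration is uncertain. Separate cohorts can differ for other reasons, and a reversing rod is harder as well as newer. Experience therefore makes a null ambiguous without establishing a deficit. For a direct test, randomly assign littermates of each genotype to training or none, test all at one age, and estimate the interaction between genotype and experience.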